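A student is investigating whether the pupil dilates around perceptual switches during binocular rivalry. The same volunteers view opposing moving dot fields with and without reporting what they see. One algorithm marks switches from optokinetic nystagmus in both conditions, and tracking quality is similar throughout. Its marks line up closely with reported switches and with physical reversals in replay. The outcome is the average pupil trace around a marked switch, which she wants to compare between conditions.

Question 1. When would this algorithm's counts need correcting?

They would need it if she were comparing how often different people or groups switch. Such algorithms can give slow switchers too many events and fast switchers too few, plausibly because false alarms arrive steadily while misses grow with the number of switches. A rate difference would then probably be too small, even if the counts correlated strongly with reports.

Question 2. Does that concern apply to her outcome?

It does not, because she is averaging pupil size around events, and switches per minute never enter the comparison. A missed switch mainly leaves her with one fewer segment to average. Miscounting matters much less when the marks align with real switches and the same detector serves every condition, as is true here.

Question 3. How should she proceed?

She should run the ordinary event-locked analysis. She cuts out a segment around each mark, handles blinks, subtracts the baseline, and averages within each volunteer and condition. She then compares conditions within volunteers, with no rate correction.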